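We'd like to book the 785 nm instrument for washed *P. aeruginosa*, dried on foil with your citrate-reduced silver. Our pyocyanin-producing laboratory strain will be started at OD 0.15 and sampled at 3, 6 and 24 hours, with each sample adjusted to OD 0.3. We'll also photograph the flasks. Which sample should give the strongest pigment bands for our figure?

Your photographs and spectra will sample different compartments. A liquid shows what has built up outside cells, whereas washing and then damaging them tends to expose what was inside. The two needn't peak together.

Here the flask displays secreted pyocyanin, while the dried spot probably displays what drying lets out. If you count on the darkest culture, you may see almost no pigment and think the measurement has failed.

Our best guess is 6 hours. In one laboratory strain, pyocyanin dominates then despite washing, but contributes little at 3 hours or at 24, when the broth is blue-green. Since that schedule may not transfer, bring all three harvests on three separate days, plus a pyocyanin standard to confirm the bands near 1350, 1560 and 1600 cm⁻¹. Choose the figure's sample from those spectra, and caption it as dried, washed cells.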